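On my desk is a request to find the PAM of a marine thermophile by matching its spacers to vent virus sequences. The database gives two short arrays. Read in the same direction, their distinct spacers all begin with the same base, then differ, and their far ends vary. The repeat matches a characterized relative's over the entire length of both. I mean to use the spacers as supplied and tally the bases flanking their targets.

Does that common first base need attention? I would move a boundary if nearly all the spacers carried a terminal block belonging to the repeat. In CRISPRCasdb, a cluster from Leptospira interrogans serovar Lai has about eight such bases per spacer, enough to make strict matching lose targets or to put the extracted flank beyond the PAM.

My repeat lacks nothing, though, and the agreement among spacers stops after one position. Chance or a preference during spacer acquisition can conserve a real base there. Cutting it off would remove true spacer sequence and put that flank out of register by one.

So this is an ordinary search. I'll query both strands of the viral sequences with each distinct spacer, apply my usual mismatch limit, and drop hits that are themselves CRISPR arrays. After merging duplicate targets, I'll orient each to its spacer and count bases over ten positions on either side. The first base stays, and I'm using the supplied coordinates.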